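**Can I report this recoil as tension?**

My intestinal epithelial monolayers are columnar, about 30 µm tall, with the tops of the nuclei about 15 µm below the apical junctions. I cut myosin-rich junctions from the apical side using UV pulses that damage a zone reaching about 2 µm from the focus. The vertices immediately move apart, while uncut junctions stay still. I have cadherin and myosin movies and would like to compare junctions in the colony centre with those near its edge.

Your nuclei sit about 15 µm down, far beyond the 2 µm reach of the damage. Outward movement is suspect in flat, overlapping epithelia, where nuclei lie just under junctions and hitting one can be mistaken for releasing tension. Your geometry removes that concern, so read the recoil as tension and use the movies you have. Track the two vertices, plot their separation against time and take the initial slope. Compare that speed between centre and edge across independent cultures, remembering that it reflects relative tension provided the drag is similar.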